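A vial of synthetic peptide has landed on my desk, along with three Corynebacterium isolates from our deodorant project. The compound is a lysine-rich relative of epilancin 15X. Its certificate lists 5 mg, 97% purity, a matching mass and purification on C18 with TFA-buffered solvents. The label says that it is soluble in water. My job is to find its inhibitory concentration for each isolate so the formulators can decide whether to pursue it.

With all those lysines and that purification, I should assume I have a trifluoroacetate salt. The purity figure tells me nothing about this. I doubt the carryover would harm the isolates, but my concern is the peptide, since epilancin 15X performs considerably worse with that counterion present. Weighing out extra powder would only fix the molarity.

So the water has to wait. I need three rounds, at minimum, of dissolving in 2 mM HCl, flash-freezing and lyophilizing to dryness overnight. Each round turns more trifluoroacetate into TFA that the vacuum can remove. Multiplying my micromoles of peptide by its count of basic groups gives the milliliters for two equivalents of acid. Once the last round is dry, I can make a sterile aqueous stock and find its actual concentration. I'll warn the formulators that this adds most of a week, and request fluorine NMR to confirm removal.

I am extrapolating from a relative, so improvement is not guaranteed. I'll leave a little powder as supplied and compare the two forms, mole for mole, on replicate plates.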